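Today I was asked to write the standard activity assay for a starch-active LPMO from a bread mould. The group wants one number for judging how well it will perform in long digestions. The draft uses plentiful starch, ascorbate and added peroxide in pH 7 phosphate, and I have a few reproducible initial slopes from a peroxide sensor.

Most people would check one slope in MOPS and accept a match. I need more, because phosphate can leave initial rates intact while hastening inactivation and slowing copper reduction roughly tenfold. Whether this enzyme is susceptible is unknown.

In both buffers, at equal pH, I'll record initial rate, total turnover and, by anaerobic stopped-flow fluorescence, reduction rate. If traces flatten with peroxide left, recovery on adding enzyme will indicate inactivation. I'll also decrease ascorbate and starch independently, because sluggish reduction lowers output only once re-reduction becomes the bottleneck. One number won't do.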